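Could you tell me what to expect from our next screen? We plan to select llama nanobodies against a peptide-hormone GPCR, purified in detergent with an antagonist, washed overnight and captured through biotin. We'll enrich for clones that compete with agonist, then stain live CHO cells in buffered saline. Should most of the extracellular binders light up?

Notice that your final assay leaves out a molecule that accompanied the target earlier. Binding can depend on accessories that add contacts or hold a shape, and it looks weaker without them. The protein Bcl-xL, for instance, can stay folded without its membrane anchor yet no longer inhibit a calcium channel, possibly because the anchor orients it.

Your accessory is the antagonist. With the pocket empty, many good clones could stay dark and be mistaken for intracellular binders. With enrichment like yours it could be most of them, although the evidence is too narrow to predict a fraction.

Nanobodies chosen on washed receptor can still require a ligand on cells. Leftover drug may favour them during selection, or the empty receptor may take different shapes in detergent and membranes.

Run each clone at 250 nM with vehicle, your exact antagonist, an agonist and two other antagonists, since an unfamiliar drug sometimes does the rescuing. Give the cells 10 µM ligand for half an hour in the cold, and keep it saturating until they are read. If wells are scarce, keep at least vehicle and the purification antagonist.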